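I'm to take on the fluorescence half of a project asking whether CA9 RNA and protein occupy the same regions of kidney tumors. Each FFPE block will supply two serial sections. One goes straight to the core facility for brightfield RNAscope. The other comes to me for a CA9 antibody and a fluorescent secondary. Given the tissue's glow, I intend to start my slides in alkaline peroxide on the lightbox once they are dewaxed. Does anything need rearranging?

Seeing RNAscope in the project makes me stop and check the order. A section bleached before probe hybridization stains less well, going by practical experience rather than firm data. If I were developing fluorescent RNA spots on my own slides, I would hold the bleach until AMP3 was done and fit it in before HRP.

But the RNA is being detected on a different piece of glass. The core's section never enters my dish, and its brightfield readout has no need for autofluorescence removal. My section never meets an RNA probe. Nothing I do to it can affect hybridization on its neighbor.

That leaves me with ordinary immunofluorescence, where the bleach has to come before the labeled secondary because it can destroy the dye. My intended order takes care of that, and I'll include the usual known-positive and secondary-only slides. I'll leave the plan as it is, bleaching first, washing well and then staining for the protein.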